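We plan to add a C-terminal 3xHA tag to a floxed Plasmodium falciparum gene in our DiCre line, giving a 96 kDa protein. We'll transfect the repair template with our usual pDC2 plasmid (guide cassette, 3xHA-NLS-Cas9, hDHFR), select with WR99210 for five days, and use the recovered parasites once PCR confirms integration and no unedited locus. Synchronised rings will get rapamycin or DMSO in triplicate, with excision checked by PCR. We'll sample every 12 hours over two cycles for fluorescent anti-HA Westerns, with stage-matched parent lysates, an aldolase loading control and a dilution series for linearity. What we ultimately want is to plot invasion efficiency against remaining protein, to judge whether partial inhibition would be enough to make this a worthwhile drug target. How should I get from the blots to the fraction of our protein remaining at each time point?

Before taking any ratio, I would ask whether everything at 96 kDa is your protein. Your Cas9 also carries 3xHA, and ending selection does not guarantee that the plasmid is lost. Intact Cas9 runs above 160 kDa, but large proteins can break down, and a tagged fragment could land on your band. The parent never received Cas9, so that fragment would look specific. It would also survive excision. If it were as bright as your protein, complete loss would read as 50% remaining, and you could wrongly conclude that partial inhibition blocks invasion.

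I would therefore settle the band's identity before the time course. Run DMSO and rapamycin samples on a long gel beside stage-matched parasites whose only HA protein is the same Cas9, imaging the whole membrane. Your band should be absent from that control and fade after excision. If a shared band overlaps it, move to a verified Cas9-free clone.

Then subtract background from the identified band, divide by aldolase, and divide by the same ratio in the paired DMSO culture to get the fraction remaining.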